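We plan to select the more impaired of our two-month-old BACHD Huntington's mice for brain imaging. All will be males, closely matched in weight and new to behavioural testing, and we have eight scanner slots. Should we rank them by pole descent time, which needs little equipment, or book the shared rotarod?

Obesity is the usual worry with BACHD, but your weight matching covers it. I would ask instead what else moves an animal up a ranking, since selecting extremes also selects for anything incidental that shifts the score. Coarse electrode grids can rank complex brain waves as fastest, probably because their fine timing differences average out.

On the pole, sliding or poor braking might produce spurious excellence, though that is untested. Picking the slowest mice could exclude the ones you want.

Book the rotarod. Even at two months, BACHD mice can descend faster than wild-types despite rotarod deficits. That group difference doesn't establish how individuals rank, and labs get differing results. Before relying on the pole, film some mutants and wild-types, count slides and falls, and check which way descent time runs against rotarod performance.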